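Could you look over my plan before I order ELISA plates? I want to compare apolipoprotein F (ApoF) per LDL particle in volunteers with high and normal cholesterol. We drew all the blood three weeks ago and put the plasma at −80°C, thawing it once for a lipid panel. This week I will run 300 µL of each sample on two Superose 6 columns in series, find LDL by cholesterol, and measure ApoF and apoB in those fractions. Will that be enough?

Go ahead and measure ApoF in the LDL fractions as you propose. That approach fails when plasma has spent many months or years at −80°C, because ApoF slowly comes off LDL and appears near 96 kDa, and that peak must then be added back. Your plasma is three weeks old. The profile holds for at least two months and through several freeze-thaw cycles, so neither the storage nor your single thaw calls for a correction.

1. Pass the thawed plasma through a 0.45 µm filter. This can remove up to half the triglyceride, so use your existing lipid panel to describe the donors.
2. Load 300 µL, collect 1 mL fractions, and identify LDL from the cholesterol trace.
3. Measure ApoF and apoB across the whole LDL peak, keeping out the neighboring HDL-associated ApoF at 470 kDa.
4. For each protein, multiply concentration by fraction volume and total the amounts.
5. Convert both totals to moles and divide ApoF by apoB.

Each LDL particle carries one apoB, so you can report that ratio directly as ApoF per particle.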